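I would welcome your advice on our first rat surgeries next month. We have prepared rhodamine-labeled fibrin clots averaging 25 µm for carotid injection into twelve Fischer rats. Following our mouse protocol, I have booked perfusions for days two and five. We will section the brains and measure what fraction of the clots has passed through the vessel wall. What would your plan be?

Move collection into the first hours. Rats can clear clots this small within a day, so your mouse schedule may leave nothing to classify. Evidence is sparse, so pilot your batch immediately after injection and at 1, 3, 6 and 24 hours. Include a low, known dose of contrasting polystyrene beads, and drop animals with few or none. Divide each clot-to-bead ratio by the starting ratio to estimate what remains, then choose times with enough clots to score. For wall crossing over several days, track beads instead.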